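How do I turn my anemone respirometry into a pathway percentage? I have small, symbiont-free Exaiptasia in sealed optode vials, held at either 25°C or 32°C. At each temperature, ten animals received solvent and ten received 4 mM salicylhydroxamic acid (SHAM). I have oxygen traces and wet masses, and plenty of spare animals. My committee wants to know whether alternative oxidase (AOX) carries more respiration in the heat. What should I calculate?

**Best answer:** You need two more treatments first. Solvent minus SHAM assumes that all other oxygen use stays constant. In intact, unstressed animals, high doses of SHAM or cyanide alone can roughly double or triple consumption, and stress can erase or reverse that rise. Subtraction could therefore invent a heat effect.

Pilot SHAM with and without potassium cyanide (KCN), choosing the lowest dose that maximally suppresses cyanide-resistant respiration. Then run solvent, SHAM, KCN and both at each temperature. Match solvent, pH and exposure time, and include animal-free blanks for every treatment.

Calculate **rate(KCN) − rate(KCN + SHAM)** as apparent AOX capacity, and report the combined-drug rate as residual consumption. Model the drug-by-temperature interaction, accounting for mass and run date. This capacity depends on SHAM's specificity, and your committee's percentage would require oxygen isotope discrimination.

Results differ between labs, so check each drug's signed change from solvent in your own animals. If SHAM raises the rate, see whether catalase suppresses the rise, which would implicate peroxide.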